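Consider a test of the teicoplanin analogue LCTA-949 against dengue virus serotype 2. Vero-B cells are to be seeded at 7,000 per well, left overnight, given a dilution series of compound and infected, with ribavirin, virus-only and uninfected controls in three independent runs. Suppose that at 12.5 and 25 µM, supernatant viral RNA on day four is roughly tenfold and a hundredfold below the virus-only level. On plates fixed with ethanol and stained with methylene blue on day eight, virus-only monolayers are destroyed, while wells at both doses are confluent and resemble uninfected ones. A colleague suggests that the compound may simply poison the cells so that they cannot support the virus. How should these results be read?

Methylene blue stains the cells that remain attached after fixation, so it shows how much of the monolayer has survived. Dead Vero cells detach and wash away. A well seeded with only 7,000 cells must also go through a few rounds of division to become confluent, and here that growth has to take place in the presence of the compound.

This makes the day-eight plates a direct test of the colleague's suggestion. Poisoning severe enough to cut virus output tenfold or a hundredfold should leave sparse, rounded or missing cells, especially after four further days of exposure. Instead, wells at both doses are confluent and look like uninfected ones, while the virus alone destroys the monolayer. A slight metabolic effect could escape the stain, but would be a poor explanation for so large a fall in virus.

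The results show real, dose-dependent antiviral activity. LCTA-949 lowers dengue RNA yield by about 90% at 12.5 µM and 99% at 25 µM, and protects the cells from viral destruction at concentrations they tolerate.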